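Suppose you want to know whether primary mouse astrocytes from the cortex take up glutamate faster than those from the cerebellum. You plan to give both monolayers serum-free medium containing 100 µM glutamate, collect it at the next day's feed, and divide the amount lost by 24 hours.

**1. Why might different uptake rates look identical?**

Any culture that exhausts its glutamate loses just what you supplied. Established patient-derived glioblastoma monolayers in serum-free physiological medium remove roughly 100 µM within about 3 hours. A daily average understates their rate about eightfold or more, and they probably spend around 21 hours with almost none.

**2. How would you tell whether your astrocytes do this?**

The effect is known in glioblastoma, and even there labs get different results, so test both cultures. Keeping your normal density, volume and feeding schedule, assay medium at 0, 1, 3 and 24 hours alongside identically coated cell-free wells. Look for a drop towards zero that occurs only with cells.

**3. Which samples should supply the rate?**

Keep the endpoint if glutamate declines steadily and stays plentiful. Add time points if it plateaus or disappears late. If it vanishes within hours, working practice, not yet compared directly with endpoint rates, is to sample the initial straight decline several times. Subtract that slope from the cell-free slope, multiply by volume and divide by cell protein.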